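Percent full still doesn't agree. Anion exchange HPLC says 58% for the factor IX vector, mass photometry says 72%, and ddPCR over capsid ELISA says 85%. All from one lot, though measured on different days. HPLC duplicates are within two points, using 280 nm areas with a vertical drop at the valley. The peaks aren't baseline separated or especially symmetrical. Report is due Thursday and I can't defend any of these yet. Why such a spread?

The three methods measure different things, and your HPLC split is probably biased by the overlap. I'd report mass photometry's 72% as the primary result, provided its populations are resolved, with the others as supporting estimates.

A vertical drop misassigns area when peaks are asymmetric, and close duplicates only show that it does so consistently. Full capsids also absorb more at 280 nm than empties, so correcting for response would push 58% lower still. That suggests some fulls are hiding under the empty peak, or something else is adding to its area. Check 260/280 across it: empties run around 0.6 to 0.7 and fulls around 1.3 to 1.4.

The 85% is the least precise, because it divides two independent assays. An ELISA reading just 15% low would turn 72% into 85%, and ddPCR counts partial genomes that carry the amplicon. Mass photometry counts particles individually, though its answer depends on how you bin partials.

Before Thursday, reanalyze the existing traces and state the empty, partial and full mass windows. If you can, run all three methods from one thawed aliquot alongside a characterized reference, which removes handling differences and exposes bias. If they still disagree, report each by method without averaging, label the HPLC value as uncorrected area percent, and follow up with analytical ultracentrifugation.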